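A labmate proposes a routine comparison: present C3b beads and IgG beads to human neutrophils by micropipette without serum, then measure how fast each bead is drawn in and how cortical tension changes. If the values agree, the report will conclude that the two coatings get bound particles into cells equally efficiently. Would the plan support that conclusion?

It would not. Mechanics describe how engulfment proceeds, whereas efficiency concerns how often bound beads enter. These coatings give similar pipette mechanics, yet suspended neutrophils leave a larger share of bound C3b beads outside.

Incubate cells in suspension with fluorescent beads at matched opsonin densities. Chill and split each sample, quench external beads in one half, and run flow cytometry, checking that quenched free beads go dark. Divide quenched by unquenched mean cell fluorescence after subtracting background. Base the efficiency claim on that ratio, compared within donors.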